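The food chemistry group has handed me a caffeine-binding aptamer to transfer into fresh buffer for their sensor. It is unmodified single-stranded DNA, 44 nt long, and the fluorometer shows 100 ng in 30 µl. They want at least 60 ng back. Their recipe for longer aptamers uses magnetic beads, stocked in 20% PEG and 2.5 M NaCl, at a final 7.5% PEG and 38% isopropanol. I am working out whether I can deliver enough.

Length decides this. At 38% isopropanol, I would lose well over three-quarters of a 44-mer, even though strands about 20 nt longer mostly bind. Raising it to 48% should recover around three-quarters, which is enough. To keep PEG at 7.5%, my total must be 30/(0.625 − 0.48), or 207 µl, including 78 µl of beads and 99 µl of isopropanol. I do not know whether folding shifts the binding, so I will ask for spare aptamer and measure recovery at 45%, 48% and 51% beforehand.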